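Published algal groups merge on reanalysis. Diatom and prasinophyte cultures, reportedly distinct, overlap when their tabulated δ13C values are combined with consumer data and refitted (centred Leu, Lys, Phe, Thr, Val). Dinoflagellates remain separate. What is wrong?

Most likely the problem is that isoleucine is missing. Combining tables usually leaves only the compounds they share, and Ile can carry much of the contrast between diatoms and prasinophytes, so without it those two merge while dinoflagellates stay distinct. This may not hold for every culture set, so confirm it in yours, and check whether the authors also used methionine or non-essential amino acids. Dropping one also changes every centred value, because the sample mean changes.

The quickest test is to fit the cultures alone with the paper's exact variables and preprocessing, then repeat with these five, recentring each time. Compare leave-one-out confusion matrices pair by pair, since overall accuracy can hide one merged pair. If the separation disappears only in the second fit, the variable set is responsible, and restoring compounds one at a time, starting with Ile, will show which matters.

If the cultures separate well on five, the consumers are probably influencing the fit. Included as a class in a discriminant analysis, or as rows in a PCA, they change the axes and can hide a real contrast. Train on the cultures only, and project the consumers afterwards.

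If even the original variables fail, check the data handling. Centring should subtract each sample's own mean across amino acids, since column centring leaves baseline differences in place. Look also for swapped columns, mislabelled cultures, or group means used in place of replicates. Should all that be correct, check whether the published separation relied on a third axis or on accuracy without cross-validation, and ask the authors for their input file.

Where Ile or another missing amino acid proves responsible, try recovering it from the consumer chromatograms, provided the peak is resolved and was in the standards. Avoid imputing it, as that would invent the very information needed to separate the groups. Otherwise, pool diatoms and prasinophytes as one source and report that these five amino acids distinguish that pool from dinoflagellates. If your question depends on the lost contrast, as reef versus offshore feeding can, skip source assignment and compare individual centred amino acids between consumer groups. Before interpreting the consumers, confirm that they fall within the source range, since laboratory offsets specific to each amino acid survive centring.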